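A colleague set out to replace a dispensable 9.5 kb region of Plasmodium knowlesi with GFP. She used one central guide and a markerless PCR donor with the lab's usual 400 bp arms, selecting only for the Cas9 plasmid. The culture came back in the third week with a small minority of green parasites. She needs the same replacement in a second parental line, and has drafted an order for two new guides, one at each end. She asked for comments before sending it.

Keep the guide and lengthen both arms to at least 800 bp first. Yours lie nearly 5 kb from the cut, where doubling them should lift editing from roughly one parasite in seven to about half. Distance is tolerated probably because Plasmodium lacks canonical end joining, so cut parasites mostly use the donor or die. New guides are therefore unlikely to be needed. The evidence for these estimates is limited, so count green parasites after recovery. If about half glow, check 8 to 12 clones for both junctions and loss of the region.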